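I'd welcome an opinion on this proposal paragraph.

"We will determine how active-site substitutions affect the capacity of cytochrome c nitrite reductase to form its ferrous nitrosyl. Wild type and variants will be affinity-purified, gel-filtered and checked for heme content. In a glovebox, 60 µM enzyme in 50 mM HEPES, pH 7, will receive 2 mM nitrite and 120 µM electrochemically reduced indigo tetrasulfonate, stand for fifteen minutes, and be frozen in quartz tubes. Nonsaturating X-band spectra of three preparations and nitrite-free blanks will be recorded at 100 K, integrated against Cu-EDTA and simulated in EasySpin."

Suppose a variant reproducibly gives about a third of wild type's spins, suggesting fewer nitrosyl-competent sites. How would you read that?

The integral measures how much EPR-visible ferrous nitrosyl exists at freezing. It counts competent sites only if the treatment drives essentially all of them into that state and holds them there.

Several ordinary explanations are already covered. The heme check makes poor cofactor loading unlikely, the glovebox limits oxidation by air, and nonsaturating spectra with blanks and a copper standard should readily resolve a threefold difference. Weaker nitrite binding is possible, but affinity would have to fall greatly to matter at 2 mM.

The electron supply is more troublesome. Reduced indigo tetrasulfonate is a two-electron donor, so 120 µM provides four electrons per enzyme, taking 60 µM as the active-site concentration. Converting ferric enzyme and nitrite to the ferrous nitrosyl takes two, which looks like a comfortable excess. However, the nitrosyl is a catalytic intermediate, and the dye, with a midpoint potential of roughly −50 mV, is thermodynamically capable of driving reduction onward to ammonium. At six electrons per nitrite, just 40 µM product would consume the entire supply. Less than one turnover per site in fifteen minutes could therefore exhaust the dye, and any NO release would drain it further.

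The remaining signal would then depend on competing rates of formation, onward reduction and decay, all of which active-site substitutions can alter. A fully competent variant could give a third of the spins by forming the nitrosyl slowly, consuming it faster, or favoring an EPR-silent state at the final potential. Each would be reproducible.

The result should be read as lower nitrosyl occupancy under these conditions, with a high risk that interpreting it as fewer competent sites would mislead. That ambiguity is fairly certain, though the cause is not. Replace the single endpoint with an EPR time course at electrochemically maintained potentials, and consider reduced capacity only if the deficit persists at a plateau insensitive to time and potential.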